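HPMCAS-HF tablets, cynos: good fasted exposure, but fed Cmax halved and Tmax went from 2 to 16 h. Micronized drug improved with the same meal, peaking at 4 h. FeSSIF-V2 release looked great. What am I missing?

Most likely your FeSSIF-V2 test missed a drop in release at lower pH. The medium is pH 5.8, but a fed cyno's intestine runs at about 5 to 6, and HF barely dissolves at the acidic end. During hours in the stomach and upper intestine, a fast-crystallizing drug can crystallize in the wet matrix, so higher pH downstream may not rescue it. Micronized drug has no such pH barrier.

The tablets may also be staying intact in the fed stomach. A polymer-rich tablet can behave like an enteric monolith, retained until the meal clears and housekeeper contractions resume, while micronized drug empties with the food.

The PK alone can't settle the cause, but look at your existing profiles. A long lag followed by a sharp rise with preserved AUC suggests retention, while a slow, steady rise suggests slow release. Lower AUC could mean incomplete release or crystallization, but sparse overnight sampling can also understate both AUC and Cmax.

Run whole tablets in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0 for five hours, with micronized drug as the control. Load at least twice the crystalline solubility in each medium, and use 75 rpm, since fast stirring masks gelling. Check the residue by XRPD or polarized microscopy. If only the dispersion drops off at 5.0 to 5.5, staying near or below crystalline solubility, try MF or LF and retest. Crystals strengthen that case and also argue for lower drug loading.

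Separately, put whole tablets in pH 5 buffer, homogenized meal and pH 2 acid for four hours with gentle agitation, check for crystals, then transfer them to FeSSIF-V2. A surviving core supports retention. Confirm with a fed crossover of intact tablets against the same tablets crushed and suspended in a mildly acidic vehicle, keeping the micronized control. If the suspension peaks near 4 h with good exposure, fix the tablet. If it is still late or low, change the grade. Sample through 48 h, including points between 8 and 24 h, and record when the animals are next fed, since another meal can prolong retention.

If the tablet is at fault, aim for disintegration within 15 minutes in gastric media. Start with 5 to 10% croscarmellose split inside and outside the granules, more microcrystalline cellulose, no more than about 50% dispersion, and lower compression force. Granules under 1 mm are the fallback.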